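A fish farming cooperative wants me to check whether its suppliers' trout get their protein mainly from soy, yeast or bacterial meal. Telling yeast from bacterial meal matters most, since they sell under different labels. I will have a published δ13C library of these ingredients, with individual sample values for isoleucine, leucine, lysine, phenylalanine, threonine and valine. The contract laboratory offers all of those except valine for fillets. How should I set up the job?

My first thought is to delete the valine column and quote the library's published accuracy. But that accuracy belongs to six amino acids, and the fillets will have five. I would get a label for every trout even if yeast and bacterial meal had become hard to distinguish.

One omission can be enough. In one library of cultured phytoplankton, diatoms and prasinophytes overlap once isoleucine is removed, perhaps because it holds a contrast that the others lack. Removing lysine instead leaves all the groups distinct. That doesn't tell me what valine does for feed ingredients, so I need to test it before ordering any analyses.

1. I will take each reference sample, subtract its own mean δ13C across all six amino acids, and fit a linear discriminant model. Centred values sum to zero, so I can leave one redundant column out of the fit after centring.
2. I will return to the raw values, remove valine, centre on the mean of the remaining five, and fit again.
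3. I will cross-validate both models on the same folds and count how often yeast is called bacterial meal, and the reverse. This is the step that decides the job. Easy recognition of soy could keep overall accuracy high while the important pair is confused.
4. I will inspect the two pairs involving soy in the same way.

If the ingredients stay distinct, I can centre the fillets over the same five and use the reduced model. If they don't, I will look for a laboratory that reports valine. Failing that, I can compare suppliers on each of the five centred amino acids, which may show that their fish differ but won't name a feed.

I will run the two fits first, and sign the five-amino-acid contract for feed identification only if yeast and bacterial meal stay apart.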